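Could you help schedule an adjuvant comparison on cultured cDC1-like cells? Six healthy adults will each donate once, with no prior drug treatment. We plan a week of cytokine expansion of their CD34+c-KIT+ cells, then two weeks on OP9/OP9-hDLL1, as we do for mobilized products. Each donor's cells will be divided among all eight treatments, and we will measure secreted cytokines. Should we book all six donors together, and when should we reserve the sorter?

Donor variation is the familiar concern, but each donor receives every treatment and so acts as their own control. Your calendar is more vulnerable, because it assumes that cells from a new source will grow like the ones you know. Growth needs can differ with source, and running everything at once means discovering that after all the material is committed.

You are moving from mobilized to non-mobilized blood. All six cultures could reach the sorter with too few cells for eight treatments, and nobody is due to donate again.

Progenitors collected this way can remain static in cytokines alone and yield little on OP9-only stroma. Putting them directly onto irradiated human marrow mesenchymal stromal cells mixed 3:1 with OP9-hDLL1 can give roughly 100-fold expansion. That is about ten times the live yield on OP9/OP9-hDLL1, and more of the cells are cDC1-like, with the human stroma probably providing growth support.

The benefit is not consistent across laboratories, so schedule a separate pilot donor first. Plate each feeder mixture a day ahead at 3,000 cells per round-bottom well, add 1,000 unexpanded progenitors, and replace half the medium and cytokines every six to seven days. Count cells in your actual sorting gate on days 14, 17 and 21. Then book the six donors, using the better feeders, enough wells for eight treatments after sorting losses, and a sorter slot on the best harvest day.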